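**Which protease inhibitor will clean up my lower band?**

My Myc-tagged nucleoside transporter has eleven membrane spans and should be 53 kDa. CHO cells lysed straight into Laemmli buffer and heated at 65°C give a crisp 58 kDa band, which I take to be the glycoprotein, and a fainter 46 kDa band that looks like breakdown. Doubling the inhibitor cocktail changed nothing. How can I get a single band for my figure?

**Best answer**

You may be trying to remove your intact protein. Because membrane helices bind SDS atypically, a full-length transporter can run under its predicted size even with glycans attached. Meanwhile, lysis in SDS at 65°C can convert the bulk of it into a crisp aggregate about a quarter higher, just where you would expect a glycoform.

To find out, break some cells by freeze-thawing with inhibitors and spin down the membranes (100,000 g, 30 minutes, 4°C). Give them a night at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Respin, add reducing SDS sample buffer to the supernatant, and give it a second night at room temperature. Load it without heating, next to the same cells prepared your old way.

Does 46 strengthen while 58 fades? Then 58 is probably a product of handling. If 58 holds steady, it could really be modified protein. Cleavage also remains possible, so probe with antibodies against both termini, which should each recognize a full-length chain. This behavior is not documented for every transporter, so let those lanes decide.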